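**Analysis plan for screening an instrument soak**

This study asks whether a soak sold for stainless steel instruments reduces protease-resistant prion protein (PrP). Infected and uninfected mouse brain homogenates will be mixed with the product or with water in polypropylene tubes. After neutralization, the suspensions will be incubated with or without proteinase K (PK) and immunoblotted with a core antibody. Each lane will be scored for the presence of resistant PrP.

Score resistance by the conventional core at roughly 19–30 kDa, about 6–8 kDa below undigested PrP. That requirement needs relaxing when PrP is dried onto steel and digested there, because resistant protein can then survive without shifting. Here the protein is digested in suspension and never dries on metal, so the usual criterion applies. Require uninfected samples to clear and water-treated infected samples to shift. If full-length bands persist, investigate incomplete digestion, including inhibition by leftover soak, and repeat the run. Report blank lanes as having no detectable resistant PrP.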